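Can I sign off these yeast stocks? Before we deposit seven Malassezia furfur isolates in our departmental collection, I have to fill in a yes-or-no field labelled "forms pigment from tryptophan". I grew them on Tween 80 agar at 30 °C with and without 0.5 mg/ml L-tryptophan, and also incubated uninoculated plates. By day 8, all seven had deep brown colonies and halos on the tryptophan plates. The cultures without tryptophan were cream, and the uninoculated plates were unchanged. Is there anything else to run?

You can enter "yes" for all seven with the plates you have.

The time to distrust Tween 80 agar is when an isolate stays pale on it, or when you use it to rank isolates. At tryptophan doses like yours, it can understate what a strain can do, because colour depends on the strain and on its carbon and inorganic sulfur supply as well as nitrogen. A pale isolate would need testing on peptone-free mDixon or a glucose medium containing sulfate, and then on the other if it stayed pale.

However, every one of yours went deep brown. That weakness of the agar produces false negatives, and you have no negatives to explain. Another base could not change your answer, so finish in the usual way.

1. Check that the cultures look pure and that each plate label matches its stock vial. You want the colour attributed to the right organism.

2. Put each tryptophan plate beside the same isolate's unsupplemented plate. Look at both the colonies and the agar, since some pigment stays with the cells and some diffuses out. Your cream controls show that the browning depends on tryptophan.

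3. Compare them with the uninoculated plates. Yours are unchanged, so the medium did not simply darken in the incubator.

4. Photograph each set under the same lighting, and attach the images to the deposit records.

5. Record the conditions with the result, for example, "Positive on Tween 80 agar with 0.5 mg/ml L-tryptophan, 30 °C, day 8." A future user can then repeat the check.

Keep the entry to what the form asks. These plates establish that each isolate forms pigment, but they do not identify individual indoles or say how much it would make on skin. Neither is needed for your field, so go ahead and deposit the stocks.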